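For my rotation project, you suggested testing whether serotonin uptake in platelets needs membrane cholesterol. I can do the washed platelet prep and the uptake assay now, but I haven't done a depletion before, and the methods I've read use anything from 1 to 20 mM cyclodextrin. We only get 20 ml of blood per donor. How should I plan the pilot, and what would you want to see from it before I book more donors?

Run one donor through 0, 1, 2.5, 5 and 10 mM methyl-β-cyclodextrin (MβCD). I'd expect 2.5 to 5 mM to be useful, and 20 ml should give you 1 to 2 billion washed platelets, enough for small-volume triplicates.

1. Suspend at 2 × 10⁸/ml in albumin-free Tyrode's. Keep this density fixed, because depletion depends on MβCD per platelet.
2. Treat with fresh MβCD for 30 minutes at 37 °C. Pellet with PGE1, resuspend, rest and recount, since uneven losses can mimic inhibition.
3. Include an extra 5 mM sample for rescue, giving it cholesterol-loaded MβCD for 30 to 60 minutes before washing. Match the handling across tubes.
4. Measure uptake within its linear range, with a 10 µM fluoxetine blank at each dose.
5. Save aliquots for an Amplex Red cholesterol assay and treatment supernatants for LDH. Check P-selectin if possible, since activated platelets release competing serotonin.
6. Freeze a pellet from each condition. MβCD can also extract phosphatidylcholine and sphingolipids, even when total cholesterol barely moves. That may not happen in platelets, so check both per mg protein by thin-layer chromatography or mass spectrometry.

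Before booking more donors, I'd want a dose that measurably removes cholesterol, ideally 30 to 50%, with LDH near control, tight replicates, and control uptake well above the blank. Uptake needn't fall for the pilot to succeed, but if it does, look for at least partial rescue. Added cholesterol may compensate for other lost lipids, so if those fall too, call the effect "MβCD-sensitive". If the platelets leak, shorten treatment to 15 minutes. Then take just control, depleted and rescued conditions into five or six donors.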